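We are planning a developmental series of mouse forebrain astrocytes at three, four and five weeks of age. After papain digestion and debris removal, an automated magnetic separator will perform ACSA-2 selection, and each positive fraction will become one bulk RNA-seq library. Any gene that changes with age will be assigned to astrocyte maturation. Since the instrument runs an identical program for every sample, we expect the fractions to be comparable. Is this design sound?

A bulk library averages over everything collected. Let f be the share of RNA from oligodendroglia, and let A and O be a gene's relative abundance in astrocytes and oligodendroglia. Ignoring other cells, the measurement is

M = (1 − f)A + fO.

If neither cell type changes its expression, two ages still differ by

ΔM = (O − A)Δf.

For a gene absent from astrocytes, doubling f doubles M. An identical program does not ensure identical f, and replication cannot remove a consistent difference.

ACSA-2 eluates from four-week-old mouse forebrain can be about a third positive for the oligodendroglial marker O4. That estimate is thinly supported, and your ages and separator may give something quite different.

You therefore need f to be small throughout. Stain pilot fractions at every age for ACSA-2, O4, viability and a cell-permeant nuclear dye. Prior anti-O4 bead depletion removes most O4 signal, although myelin transcripts can persist.

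Keep the design if live, nucleated O4-positive singlets are negligible at all ages. If they are common or vary with age, deplete every sample before selection.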